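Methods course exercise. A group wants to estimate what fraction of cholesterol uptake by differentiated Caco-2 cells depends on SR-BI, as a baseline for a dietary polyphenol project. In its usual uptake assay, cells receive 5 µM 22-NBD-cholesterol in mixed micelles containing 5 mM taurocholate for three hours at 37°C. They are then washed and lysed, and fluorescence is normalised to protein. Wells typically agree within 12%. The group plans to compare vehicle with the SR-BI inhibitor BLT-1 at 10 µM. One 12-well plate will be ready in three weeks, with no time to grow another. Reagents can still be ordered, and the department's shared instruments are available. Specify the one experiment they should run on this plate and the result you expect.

With twelve wells and no second plate, the group needs a signal that reflects the rate of cholesterol entry. Their 12% scatter is workable, since six wells per treatment gives a standard error of about seven percentage points on the comparison.

The three-hour incubation is more troubling. Over a minute or two, surface binding would dominate. Over hours, efflux increasingly offsets entry, and inhibited cells can catch up with controls. A small difference at three hours could therefore conceal a substantial difference in rate.

The probe makes that more likely. Its bulky, polar NBD group lets it move through water and between membranes more readily than cholesterol, so it may level off early and bypass the receptor, though results on whether its uptake depends on SR-BI are mixed across labs. Shortening the assay would help, but the fraction would still describe the analogue. Three weeks should be enough to order tritiated cholesterol and arrange counting in an authorised departmental space.

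BLT-1 at 10 µM is well above what the receptor should need. However, micelles probably soak up some of it, so a much lower dose risks incomplete blockade, while a higher one invites toxicity. I would leave it alone. The taurocholate can also stay, because much less would compromise the micelles, and differentiated monolayers should tolerate 5 mM briefly.

I would run 5 µM cholesterol with tritiated tracer in the usual micelles, comparing vehicle with 10 µM BLT-1 at 20 and 60 minutes, with three wells per combination. They should pretreat for an hour, keep the inhibitor present and normalise lysate counts to protein. A cold taurocholate wash guards against adhering micelles, and the two times check that uptake is still climbing steadily before the percentage reductions are pooled. I expect BLT-1 to lower uptake by about a third at both times, plausibly by 20 to 50%, which they should report as the BLT-1-sensitive fraction, an approximation of SR-BI dependence. I am fairly confident of partial inhibition, but much less sure of its size.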